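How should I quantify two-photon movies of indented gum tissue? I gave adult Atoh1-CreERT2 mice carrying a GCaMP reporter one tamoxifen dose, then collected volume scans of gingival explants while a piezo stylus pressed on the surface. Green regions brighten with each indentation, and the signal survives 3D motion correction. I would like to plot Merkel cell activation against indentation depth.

Normally you would average over the green mask, but in adult oral epithelium that driver can label mostly non-Merkel cells. These also respond to pressure, so neither optical sectioning nor motion correction removes their contribution.

Stain for GFP and keratin 8 (K8), and divide double-positive cells by all GFP-positive cells. Unless that fraction is high, plot only individual responders confirmed as K8-positive, or call your curve a response of labeled epithelial cells. For new experiments, prefer VGLUT3-Cre, repeat the staining check, and measure single cells within clusters, since scattered gingival label is mostly K8-negative.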